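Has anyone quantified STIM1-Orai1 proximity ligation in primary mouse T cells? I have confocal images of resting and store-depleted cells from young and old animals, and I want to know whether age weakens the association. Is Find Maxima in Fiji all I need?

Maxima detection discards size. When proteins cluster, spots can enlarge without multiplying, so an unchanged tally may conceal a response. Whether counts rise varies between labs for untested reasons, so check in your T cells. Run Analyze Particles on equally amplified samples, with one threshold per experiment and no watershed. Collect count, integrated intensity and mean spot area (total area divided by count) per cell. Before comparing ages, pick whichever most reproducibly separates depleted from resting cells in young controls. Then compare that response between age groups.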